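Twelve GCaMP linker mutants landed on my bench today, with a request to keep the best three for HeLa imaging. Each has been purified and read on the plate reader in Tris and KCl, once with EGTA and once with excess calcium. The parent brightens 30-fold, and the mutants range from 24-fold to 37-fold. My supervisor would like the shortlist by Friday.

The natural move is to sort by fold change and keep the top three. But those ratios were measured without magnesium, which HeLa cytosol will supply. Millimolar Mg²⁺ can lift the calcium-free signal severalfold while the saturated signal stays put, and mutants one residue apart can respond very differently. My last-place protein could be the best, so nothing gets dropped yet.

I'll rerun the plate at equal protein concentrations and pH 7.2, reading zero and saturating calcium with and without 1 mM free Mg²⁺, calculated allowing for EGTA binding. The column to sort is Fsaturated/Fcalcium-free with magnesium. Extra wells at 0.5 and 2 mM will show whether that order is stable.

For the leaders, I'll titrate calcium in the same buffer to check for activation at rest, and confirm that they are bright enough when saturated. This behavior has been characterized in only a handful of GCaMPs, so Friday's shortlist stays provisional until I've compared ionomycin and histamine responses in our own cells.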